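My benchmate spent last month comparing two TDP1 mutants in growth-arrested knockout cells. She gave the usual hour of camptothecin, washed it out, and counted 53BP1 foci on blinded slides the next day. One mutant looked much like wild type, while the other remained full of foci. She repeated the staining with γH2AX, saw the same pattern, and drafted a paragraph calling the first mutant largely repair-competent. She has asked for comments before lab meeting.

A break can outlast its focus, and whether it does can depend on genotype. The second stain probes the same pathway, so the apparently competent mutant might still be the worse one.

She should compare both mutants, wild type, and empty vector by neutral comet, even if she considers it less sensitive. Using one dose for both assays and at least three independent repeats, she should rank on 24-hour tail moment above vehicle. Precedent for a flipped order is slim, but until she checks, her paragraph can claim only that foci cleared.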